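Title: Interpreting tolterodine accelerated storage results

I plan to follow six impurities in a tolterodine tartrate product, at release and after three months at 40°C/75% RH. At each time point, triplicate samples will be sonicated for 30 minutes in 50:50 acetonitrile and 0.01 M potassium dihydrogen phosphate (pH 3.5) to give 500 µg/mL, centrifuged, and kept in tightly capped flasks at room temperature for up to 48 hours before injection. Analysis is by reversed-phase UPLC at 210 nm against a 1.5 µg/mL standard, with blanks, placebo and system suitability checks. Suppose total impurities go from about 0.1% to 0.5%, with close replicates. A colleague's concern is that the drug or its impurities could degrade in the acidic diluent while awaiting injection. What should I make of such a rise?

If the rise were false despite satisfactory controls, the likeliest unseen step would be the wait before injection. Blanks and placebo contain no drug, system suitability checks the chromatography, and replicates held together would degrade together. To explain the result, that wait would have to generate an extra 0.4% of impurities, about 2 µg/mL, in the three-month samples alone.

The chemistry makes this unlikely. Tolterodine has a phenol and a tertiary amine on a hydrocarbon framework, with no ester, amide or other readily hydrolysed group. Its more plausible route is oxidation, but at pH 3.5 the amine is protonated and the phenol is un-ionised, which slows oxidation of both. Two days at room temperature in this diluent is a mild exposure. The release samples also undergo the same procedure and show only 0.1% in total, so with comparable waits any routine preparation artefact is no larger than that. An artefact would require much longer waits at three months together with unexpectedly fast degradation. Loss of impurities in solution would tend to understate the rise, and there is no particular reason to expect it selectively at release.

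Evaporation of acetonitrile could also inflate results against an external standard. However, the flasks are tightly capped, and even a loss of a few percent would move 0.10% only to about 0.105%, nowhere near a fivefold increase.

The rise is therefore best read as real degradation of the product, amounting to about 0.4 percentage points over three months at 40°C/75% RH. The individual impurities and their total should be compared with the specification, and the long-term data used to judge shelf life. Reinjecting one preparation at 0 and 48 hours against fresh standard would document solution stability if validation has not already done so, but it is unlikely to change this reading.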